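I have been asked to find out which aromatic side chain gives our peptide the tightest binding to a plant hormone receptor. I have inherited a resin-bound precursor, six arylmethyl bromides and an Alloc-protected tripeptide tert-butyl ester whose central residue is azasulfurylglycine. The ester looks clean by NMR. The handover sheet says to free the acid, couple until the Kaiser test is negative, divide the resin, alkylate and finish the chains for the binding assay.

My ranking will mean nothing unless the residue being varied actually reaches the resin. This fragment still has hydrogen on its sulfonyl-bound hydrazide nitrogen, so activation could deliver mostly its first residue alone. Those chains would pass the Kaiser test while lacking my alkylation site.

I must therefore mask that nitrogen before touching the ester. I will use 1.2 equivalents of Fmoc-OSu and 1.4 of sodium carbonate in aqueous dioxane, allowing an hour at 0 °C and 18 hours at room temperature. I should budget for losing about a third by the end of chromatography.

Next come 1.5 hours in 1:1 TFA/dichloromethane and an 18-hour coupling in DMF with 1.25 equivalents each of acid, DIC and HOBt. I will cap with acetic anhydride first, then remove Fmoc with piperidine. Alloc will stay on throughout the alkylations.

This behavior is documented in just one peptide family, so I want LC-MS on a cleaved sample before dividing the resin. Alkylation can also stop short or happen twice, so only purified, mass-confirmed analogues will enter the assay.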